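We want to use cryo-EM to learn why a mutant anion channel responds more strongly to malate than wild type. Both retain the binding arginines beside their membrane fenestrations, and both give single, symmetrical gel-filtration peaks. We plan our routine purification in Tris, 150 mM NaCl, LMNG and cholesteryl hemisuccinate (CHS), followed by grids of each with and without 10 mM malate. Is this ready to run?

Most people would ask whether the mutant assembles properly, but its clean peak and strong response answer that. My concern is the ligand-like ingredient present in all four samples. A background component can fill a binding site simply by being there in bulk. Phosphate buffer does this to the antibiotic-degrading enzyme KPC-2, competing with substrate, probably in its pocket, while the kinetic curves look perfectly respectable.

For you, the likely competitor is CHS. Its sterol can anchor in a fenestration, leaving its succinate against the arginines that malate needs, and this apparently traps lipid-plugged states. Because it partitions into micelles, even a nominal 20 µM can stay bound in 10 mM malate. You could get four handsome, matching maps and wrongly decide that the mutation matters only in an energised membrane.

Change the purification before running. Extract both proteins in dodecyl maltoside and exchange into LMNG, omitting CHS throughout and altering nothing else. Keep all four conditions, so that malate's effects can be told from those of removing CHS. Give each dataset the same classification, focused on the pore and fenestrations with symmetry off. Then compare mutant and wild type by their lipid plugs, side chains and proportions of unplugged particles.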